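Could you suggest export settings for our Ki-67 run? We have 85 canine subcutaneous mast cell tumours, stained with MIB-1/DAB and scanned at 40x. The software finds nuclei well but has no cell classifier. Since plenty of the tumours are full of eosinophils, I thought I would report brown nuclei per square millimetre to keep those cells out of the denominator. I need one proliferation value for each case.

Report only the strongly stained nuclei per mm² as your main value. Using area fixes the denominator, but eosinophils often turn faintly brown without proliferating, and they would still swell your numerator.

Outline each tumour, leaving out ulcers, adnexa, large vessels and lymphoid aggregates. Read mean DAB at the centre of each nucleus. If your scale runs from 0 at the darkest to 255, begin with strong below 70, moderate at 70–120, weak at 120–170 and negative above 170.

Spend most of your effort tuning those limits on your eosinophil-rich cases. The overlay should leave recognisable granulocytes outside the strong class and keep convincingly labelled tumour nuclei inside it. If the eosinophils prove entirely unstained, the restriction gains you little.

Save every class count and percent positive too, as some cycling tumour cells are pale. Flag cases with more than one inflammatory cell per ten tumour cells, and summarise with and without them. This approach appears to reduce the inflation, but a dark nucleus is not guaranteed to be neoplastic, so count some fields by hand.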